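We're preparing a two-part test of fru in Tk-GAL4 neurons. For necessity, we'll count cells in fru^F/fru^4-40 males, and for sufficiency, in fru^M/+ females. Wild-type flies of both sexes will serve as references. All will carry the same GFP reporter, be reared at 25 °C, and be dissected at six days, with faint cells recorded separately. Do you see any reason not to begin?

The two halves differ in more than the direction of the switch. One places its engineered allele over a deficiency, and the other over an intact gene. When reciprocal tests use different partner alleles, an apparent asymmetry in the biology can come from the partners, even if the tally of working copies is just what you intended.

Your necessity test is appropriate. Your females, though, will have an incomplete set of these neurons, as fru^M/+ females do. You would be led to write "necessary but only partly sufficient", when a single fru^M copy over fru^4-40 is enough for male cell number and gross morphology. The cause of this dependence on the second allele remains open.

Make fru^M/fru^4-40 females your sufficiency group before you begin. A reporter stock carrying the deficiency can serve both halves, crossed to fru^F for one and to fru^M for the other. Add +/fru^4-40 and fru^M/fru^4-40 males to your references, so that effects of the alleles themselves are visible. If you keep the fru^M/+ females, analyze them separately, and rest the sufficiency conclusion on the females carrying the deficiency.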